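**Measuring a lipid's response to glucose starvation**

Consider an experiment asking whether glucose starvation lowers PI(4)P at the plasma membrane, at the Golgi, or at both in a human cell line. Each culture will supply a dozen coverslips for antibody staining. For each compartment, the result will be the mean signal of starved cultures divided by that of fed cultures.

PI(4)P antibodies reveal the plasma membrane with saponin and the Golgi with digitonin. This is an obstacle when both must be read in one cell, and a recombinant PI(4)P probe with its complete saponin recipe is then the default. Here, however, each result is a culture average, and coverslips are plentiful. No cell has to display both pools, so dividing the samples loses nothing that the question requires. Assign coverslips from every culture to each antibody protocol, and compare starved with fed cultures separately for each compartment.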